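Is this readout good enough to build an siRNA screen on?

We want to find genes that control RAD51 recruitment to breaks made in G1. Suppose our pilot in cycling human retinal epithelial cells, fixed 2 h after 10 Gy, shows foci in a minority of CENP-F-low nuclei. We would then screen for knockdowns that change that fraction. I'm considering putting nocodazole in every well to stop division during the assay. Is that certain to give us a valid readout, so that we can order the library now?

Compare blocked and unblocked pilot wells before you order anything. No, nocodazole isn't certain to work in your cells, although it is the first thing to try.

In normal human fibroblasts at your dose and time, cells irradiated before division can turn up in G1 with RAD51 foci, and nocodazole removes that contribution. CENP-F cannot reveal this history, and a short EdU pulse cannot either. If your epithelial cells behave similarly, an unblocked screen could select genes that simply change how many damaged cells divide, while a blocked screen might have no baseline signal.

Start at 50 ng/mL, from 1 h before irradiation through to fixation, with vehicle and sham wells. Require both the loss of anaphases and telophases and intact S/G2 RAD51 foci. Failing either, try another mitotic inhibitor or live tracking.

If a verified block leaves the G1 fraction unchanged, inherited damage is negligible in the pilot. If the fraction shrinks, design the screen around the remainder at most, with the block included. If it vanishes, treat the pilot signal as inherited and rethink the readout before buying the library.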